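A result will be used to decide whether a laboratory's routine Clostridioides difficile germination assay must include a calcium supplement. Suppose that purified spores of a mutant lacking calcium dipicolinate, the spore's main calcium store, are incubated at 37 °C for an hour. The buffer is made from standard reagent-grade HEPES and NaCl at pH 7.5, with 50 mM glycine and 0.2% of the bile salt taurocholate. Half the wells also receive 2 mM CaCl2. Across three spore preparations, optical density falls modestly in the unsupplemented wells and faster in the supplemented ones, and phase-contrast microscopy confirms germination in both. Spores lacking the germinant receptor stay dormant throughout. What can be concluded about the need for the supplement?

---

Falling optical density means that the suspension is scattering less light, which could reflect settling or clumping as well as germination. Your microscopy confirms germination in both conditions, so the fall without supplement cannot be dismissed as an optical artefact. Spores lacking calcium dipicolinate also start out less refractile, so a modest drop need not mean a feeble response.

Such spores can be unstable, which raises the possibility that they changed spontaneously during the hour. However, the spores lacking the receptor stayed dormant, which argues against the buffer triggering germination nonspecifically, and the pattern held across three preparations. Ordinary germinant signalling is much the simplest explanation.

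Next, the unsupplemented wells are unlikely to be free of calcium. Reagent-grade salts and taurocholate can carry traces, and the spores may retain some on their outer layers. That would matter greatly if you were claiming that germination needs no calcium at all. But you are deciding whether to add CaCl2 to an assay made from ordinary reagents, and any traces they bring are part of that assay. Removing them with a chelator would answer a different question.

That leaves the step from this mutant to the spores you would routinely test. Normal spores release their large calcium store as they germinate, which can help their neighbours along. The mutant lacks that source, so it is, if anything, a harder test of whether the buffer suffices, and it still germinated. The faster fall with 2 mM CaCl2 shows that added calcium helps, but a higher rate does not make it a requirement.

You can conclude, with good confidence, that the supplement speeds germination but is not required to obtain it within an hour under these conditions. The routine assay can go ahead without added calcium.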